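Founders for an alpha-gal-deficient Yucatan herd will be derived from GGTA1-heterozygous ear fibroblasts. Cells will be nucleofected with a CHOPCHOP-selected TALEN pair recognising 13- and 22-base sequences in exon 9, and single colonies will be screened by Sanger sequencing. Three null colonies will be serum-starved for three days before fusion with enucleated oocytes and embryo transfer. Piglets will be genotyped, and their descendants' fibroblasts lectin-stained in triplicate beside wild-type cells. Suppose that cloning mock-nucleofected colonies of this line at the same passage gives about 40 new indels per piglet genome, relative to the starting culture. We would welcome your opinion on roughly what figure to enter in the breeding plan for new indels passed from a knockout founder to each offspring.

The figure depends on how many indels a founder carries and what fraction it transmits. Your mock comparison already includes those arising through culture, nucleofection, colony isolation and cloning, so the main question is how many the TALENs add.

Off-target cutting deserves a look, because 13 bases is a short recognition site and Sanger sequencing of exon 9 would miss damage elsewhere. A given 13-base sequence occurs by chance some tens of times in a pig genome, and far more often if mismatches are allowed. However, efficient FokI cleavage needs two monomers bound in the right orientation across a suitable spacer. Your pair specifies 35 bases together, and even two copies of the shorter arm would need a 26-base paired site. Some imperfect matches may exist, but they should be cut inefficiently during transient expression, and CHOPCHOP screens for the obvious ones. It would take about 20 extra indels per founder to raise the inherited figure by ten, whereas my rough expectation is zero to two.

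Transmission is straightforward. Mutations present in the donor nucleus will be throughout the founder, including its germline, and nearly all will be heterozygous, so each has a one-in-two chance of reaching a given offspring. Any that arose after the embryo began dividing may be mosaic and pass on less often, lowering the figure slightly.

I would enter about 20 new indels per offspring from each knockout founder, relative to the starting culture, with roughly 14 to 26 as the usual spread from segregation. That is in addition to the GGTA1 null allele every offspring receives and the few spontaneous germline indels expected in any mating. If both parents are cloned founders, allow about 20 from each, or 40 in total.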